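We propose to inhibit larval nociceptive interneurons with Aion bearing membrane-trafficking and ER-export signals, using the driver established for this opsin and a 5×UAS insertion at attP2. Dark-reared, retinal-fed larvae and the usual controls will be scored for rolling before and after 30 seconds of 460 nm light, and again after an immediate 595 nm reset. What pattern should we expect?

Review. An efficiently delivered tool in a before-and-after design raises the question of overdose, since improved delivery lowers the amount needed and excess can disturb the starting state. That requires high expression, however. In these neurons, enhanced Aion impairs baseline nociception from 20×UAS, for reasons still unknown, leaving less response to suppress.

The applicants' insertion is 5×UAS at attP2, the weaker arrangement that suffices in this circuit. They should expect control-like rolling at first, clearly reduced but not abolished rolling after blue light, and substantial recovery after the reset. There is no reason to weaken expression further, and I recommend proceeding with the line and controls as proposed.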